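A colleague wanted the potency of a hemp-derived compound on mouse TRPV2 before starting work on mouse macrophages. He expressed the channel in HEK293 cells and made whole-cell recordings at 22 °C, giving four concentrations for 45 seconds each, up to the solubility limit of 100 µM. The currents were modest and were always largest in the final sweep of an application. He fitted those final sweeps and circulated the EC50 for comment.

I would not use this number yet. If the final sweep is always the largest, the current was probably still rising, and the fit depends on application time. He cannot dissolve more compound. Sensitization alone may not rescue it either, because heat-primed rat TRPV2 gives larger responses that remain very slow at room temperature. The important change is to prime with heat and then stay warm for the whole series.

That approach rests on sparse evidence from the rat channel. Mouse TRPV2 is also activated by strong heat, but he should pilot these steps before relying on them.

1. Prepare calcium-free solutions with 5 mM EGTA in the bath and 10 mM in the pipette. Patch one cell per coverslip, since its neighbors get heated too.
2. Break in at 25 °C and clamp at −70 mV with no agonist present.
3. Ramp once to about 60 °C at 5 °C/s. Look for a steep inward current, which appears near 55 °C for rat, and note the mouse threshold.
4. Bring the perfusate to 42 °C and leave it there, checking that the standing current is small and steady.
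5. From a holding potential of 0 mV, sweep from −100 to +100 mV at 0.4 V/s every second, and collect a baseline.
6. Apply 10, 30, 60 and 100 µM, advancing only when the current stops growing. Add concentrations where the response changes most.
7. Subtract the warm baseline and fit each voltage extreme separately to I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill slope.
8. Heat vehicle and untransfected controls identically to expose drift and leak.

If the curve still climbs steeply at 100 µM, the EC50 is unresolved. Otherwise, he can report an apparent value for heat-primed channels at 42 °C.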